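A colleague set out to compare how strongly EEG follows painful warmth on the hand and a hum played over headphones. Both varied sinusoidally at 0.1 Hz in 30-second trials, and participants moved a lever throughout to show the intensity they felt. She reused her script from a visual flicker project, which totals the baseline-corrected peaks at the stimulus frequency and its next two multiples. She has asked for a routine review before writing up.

The total needs replacing. It suits fast flicker without synchronized movement, but continuous rating of a slow stimulus can add power at 0.2 and 0.3 Hz while leaving 0.1 Hz nearly unchanged. Both stimuli could therefore appear effective simply because both involved the lever.

She should first inspect the waveforms for brief responses recurring each cycle, which can also mimic an oscillation. For both stimuli, she should compute s1 as a 0.5-second moving mean of trial s0, then s2 by filtering s1 with a 2-second median and a Gaussian (1-second full width at half maximum). After Fourier transforming s0 − s1 + s2, she should take trial-averaged log power at 0.1 Hz minus the mean at 0.067 and 0.133 Hz.

Next come tests of the scores against zero and of phase coherence against random phases. Painful heat is likely to pass, whereas the hum may show no reliable fundamental.

Only harmonics that persist in matching runs without rating can count. Until she has those runs, she should list harmonics separately as possibly task-related and call the fundamental provisional.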